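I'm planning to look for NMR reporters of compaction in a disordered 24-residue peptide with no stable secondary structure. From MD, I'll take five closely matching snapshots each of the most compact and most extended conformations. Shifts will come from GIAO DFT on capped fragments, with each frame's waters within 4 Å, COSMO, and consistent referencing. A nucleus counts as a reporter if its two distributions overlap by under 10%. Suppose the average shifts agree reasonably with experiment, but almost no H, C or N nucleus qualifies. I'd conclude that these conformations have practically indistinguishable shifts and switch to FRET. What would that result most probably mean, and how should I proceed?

My first thought is whether the calculation is too crude to see anything. Consistent referencing removes offsets, and errors from the functional and capping should largely cancel between conformations. Agreement with experiment is mildly reassuring, although residue identity alone explains much of that agreement.

So what sets the width of your distributions? Within each group the peptide geometry barely changes, but every frame brings a different frozen arrangement of waters. Instantaneous hydrogen bonding can move an amide proton by around a ppm and a nitrogen by several, with smaller effects on carbon. That can easily exceed the conformational difference, and bond vibrations add more scatter. Some labs find that explicit waters blur the states this way, though others do not. The spectrometer averages over all of this, so two broadly overlapping snapshot distributions can still have measurably different means. Adding frames would sharpen those means without narrowing the distributions, so your criterion would keep rejecting useful nuclei.

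Could the shifts really be indistinguishable? They mainly report local structure, and a chain can compact with little change in average torsions. That remains possible, but five noisy frames per state cannot establish it.

I think the result would most probably mean that frozen solvent noise is masking conformational differences, so I would hold off on FRET. Rerun the same fragments with the waters removed and COSMO alone. If the distributions narrow and separate, you have candidates, which you should confirm by averaging over many water arrangements per conformation, since a continuum handles hydrogen bonding poorly. Include independent compact and extended conformers in that averaging, so that you aren't selecting one structure's accidental torsions. Then choose reporters by the difference in means relative to its uncertainty and your experimental resolution, moving to FRET only if those converged differences are too small to measure.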